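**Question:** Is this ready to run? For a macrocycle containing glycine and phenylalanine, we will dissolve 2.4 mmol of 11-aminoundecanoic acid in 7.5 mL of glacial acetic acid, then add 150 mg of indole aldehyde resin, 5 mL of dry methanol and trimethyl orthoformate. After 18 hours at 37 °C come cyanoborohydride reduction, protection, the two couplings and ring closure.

**Best answer:** Most people would ask whether the ring can close, but your C11 linker is well clear of the short lengths that struggle.

I would question the use of one reaction to mop up the water from another. A scavenger reactive enough for that job may also intercept the molecules you want to condense. Yours is orthoformate, which might consume amine or tie up aldehyde as acetal. The mechanism is uncertain, but loading suffers under these conditions, and you could mistake a meagre final yield for bad couplings.

Make one substitution before starting. The free amino acid loads directly in your 3:2 solvent, and about three times as well if 5 g of 3 Å sieve beads replaces the orthoformate. Keep your time and temperature, then decant the resin away from the beads, recovering stragglers with the same supernatant. Add 3.6 mmol of NaBH3CN to the decanted suspension and stir for 18 hours at room temperature, with the tube vented in a hood for hydrogen and possible HCN.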